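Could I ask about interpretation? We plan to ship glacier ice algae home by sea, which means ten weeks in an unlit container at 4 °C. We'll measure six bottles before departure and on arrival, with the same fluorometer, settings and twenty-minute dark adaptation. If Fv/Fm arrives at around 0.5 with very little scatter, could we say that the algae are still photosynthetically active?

Most people would ask whether the two sets of readings are comparable, but your identical instrument and protocol cover that. My concern is that you are testing the start of a process and drawing conclusions about the whole. A system can pass there and fail further along. Fly larvae with weak hormone production can moult once when given cholesterol, probably using what enzyme activity remains, without being restored to normal development.

Your equivalent of that moult is photosystem II's response to one flash. It could persuade you that the voyage preserved a function which had actually stopped, however closely the bottles agree.

Ice algae stored for several months can give 0.5, a value found in active field populations, while electron transport is unmeasurable, and you cannot assume that ten weeks is too short for this to happen. At both ports, add a rapid light curve of nine 20-second steps, up to about 3,500 µmol photons m⁻² s⁻¹. Call them active only if it shows transport. With your present plan, write: "Variable fluorescence persisted after shipping, but photosynthetic activity was not determined."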